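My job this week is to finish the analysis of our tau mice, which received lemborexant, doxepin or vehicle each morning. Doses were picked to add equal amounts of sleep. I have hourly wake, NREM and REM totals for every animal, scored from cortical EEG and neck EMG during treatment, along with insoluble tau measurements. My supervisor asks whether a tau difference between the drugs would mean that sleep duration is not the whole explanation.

The argument rests on equal sleep, so I should think about where those minutes came from. Doxepin would worry me if sleep had been inferred from stillness and breathing, as it is in piezo cages. A sedated mouse lying awake can then be credited with sleep, and two drugs can look matched when they aren't.

These totals come from EEG and EMG in the treated animals themselves. Quiet wakefulness has already been scored as wake, so I can use the numbers as they stand and need no further recordings.

I'll do the ordinary analysis. First I'll estimate each drug's gain over vehicle, by light and dark phase. Next I'll compare the drugs directly on total and NREM sleep, looking for confidence intervals that exclude differences large enough to matter against those gains. Then I'll compare tau, with the mouse as the unit.

If sleep matches and tau differs, I'll tell my supervisor that duration alone is insufficient. I won't call the effect independent of sleep altogether, since equally long sleep can differ in depth.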